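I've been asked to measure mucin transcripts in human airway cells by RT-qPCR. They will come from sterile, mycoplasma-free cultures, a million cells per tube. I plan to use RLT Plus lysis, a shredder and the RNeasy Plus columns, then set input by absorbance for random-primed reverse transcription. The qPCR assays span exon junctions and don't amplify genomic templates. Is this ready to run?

The obvious worry is a false signal from human genomic DNA, but these assays exclude that.

What makes me pause is that a cleanup step depends on earlier lysis. Anything with a casing tough enough to outlast lysis can keep its contents away from the cleanup. That is probably why sputum RNA retains bacterial DNA despite the eliminator column, inflating absorbance, and why sputum needs five minutes of vortexing with small ceramic beads first.

But that requires bacteria, and these cultures have none. Mucus or not, the only cells present dissolve readily, so their DNA will be free when it meets the column. I'll lyse, shred, pass the lysate through the eliminator and purify RNA from the flow-through as planned, without beads or DNase.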